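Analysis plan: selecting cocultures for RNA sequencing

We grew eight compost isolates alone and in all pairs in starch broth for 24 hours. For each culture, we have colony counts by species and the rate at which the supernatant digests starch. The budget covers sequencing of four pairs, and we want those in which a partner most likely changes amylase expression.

Pairs will be ranked against density calibrations. Accumulated amylase can plateau, so a strain that falls to a quarter of its monoculture count may supply nearly as much enzyme as before. Multiplying per-cell activity by its count would make ordinary competition look like induction and waste a sequencing slot.

We will first confirm that rates add in mixed supernatants, allowing for dilution. Every isolate will then be grown alone to final densities spanning its monoculture and coculture counts, with starting starch and harvest time fixed. We will fit V(n) = un/(K + n), where n is final density, u the plateau and K the half-saturation density. Because saturation is documented in few systems, we will also test a proportional fit.

Summing the curves at coculture counts gives P. Summing them at monoculture counts gives S, which we will check against the plain sum of measured monoculture rates.

For observed activity O, we will report P − S as the population effect and O − P as the apparent secretion change. Pairs whose O − P most clearly exceeds propagated error will be sequenced to test for regulation.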